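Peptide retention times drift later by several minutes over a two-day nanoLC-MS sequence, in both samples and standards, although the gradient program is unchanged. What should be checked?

A steady shift later in both samples and standards most often means that less flow, or less organic solvent, is reaching the column. Start by overlaying pressure traces from early and late runs, then check these in order.

1. Look for a small leak, especially if pressure has fallen. At 300 nL/min, escaping liquid can evaporate unseen. Run the leak test, inspect the column and trap fittings, and remake suspect connections. If those hold, check the valve rotor seal.

2. Replace the mobile phases. Acetonitrile evaporates from premixed solvent B, weakening the gradient. Prepare fresh A and B rather than topping up, cap the bottles properly and purge.

3. Check column temperature. Cooling increases both retention and pressure, and drift that follows the time of day points to the room. Confirm that the heater holds its setting, typically 40 to 50 °C.

4. Measure the delivered flow with a calibrated capillary. If it is low without a leak, purge trapped air, recalibrate the flow sensors and test the pump seals and check valves.

5. Consider a restriction or fouling if pressure has risen or peaks have broadened. A partial blockage matters most on split-flow systems. Disconnect the emitter, column and trap in turn, depressurising first, and replace the part responsible.

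The standards help separate these causes. If the solvent front or earliest background peaks also arrive later, suspect low flow. If they stay put while hydrophobic peptides move most, suspect weakened B.

After each fix, equilibrate with about ten column volumes and run three standards, which should agree within roughly half a minute. If drift persists with a known good column and trap, send the pressure traces to the service engineer.

The existing data are probably usable after retention time alignment, but check that late peptides still eluted before the wash and that scheduled targets stayed within their windows.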